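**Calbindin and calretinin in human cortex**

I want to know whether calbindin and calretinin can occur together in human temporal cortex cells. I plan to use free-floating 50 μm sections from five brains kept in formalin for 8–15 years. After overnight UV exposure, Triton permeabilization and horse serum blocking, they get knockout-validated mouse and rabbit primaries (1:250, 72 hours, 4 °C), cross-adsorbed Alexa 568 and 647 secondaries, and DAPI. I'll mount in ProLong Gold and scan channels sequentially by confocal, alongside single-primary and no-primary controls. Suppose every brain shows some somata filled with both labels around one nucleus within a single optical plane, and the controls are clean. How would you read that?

The likeliest impostor for a double-labelled human neuron is autofluorescence. Lipofuscin emits in both channels, years in formalin add background, and UV exposure may not remove it all. But that signal needs no antibody, so we should also see it in the no-primary sections. Those are clean, and lipofuscin usually forms granules rather than filling a soma.

Could one label be producing the other? Sequential scanning and cross-adsorbed secondaries make bleed-through and species cross-reaction unlikely, and the single-primary controls test both directly. Those controls cannot tell us whether a primary recognizes the wrong protein, which matters because calbindin and calretinin are close relatives. Knockout validation is our main protection there. It may not transfer perfectly to long-fixed human tissue, but substantial cross-reaction should double-label much of one population, rather than the subset described.

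We should also consider two cells overlapping within a 50 μm section, or calretinin terminals surrounding a calbindin soma. Either could mislead us in a projection. Neither readily explains both labels filling the same cytoplasm around one nucleus in a single confocal plane.

The brains also differ in fixation time, and the two epitopes may be masked unequally, particularly without antigen retrieval. Antibody penetration may differ with depth too. These losses would distort percentages or comparisons between brains, but they would mainly hide double-labelled cells. We are asking only whether such cells occur, and we have supposed that they appear in all five brains.

I would go ahead as planned and read the result, with good confidence, as showing that calbindin and calretinin occur together in some human temporal cortex cells. The risk of false colocalization looks small, although the cells we detect may understate how common coexpression is.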